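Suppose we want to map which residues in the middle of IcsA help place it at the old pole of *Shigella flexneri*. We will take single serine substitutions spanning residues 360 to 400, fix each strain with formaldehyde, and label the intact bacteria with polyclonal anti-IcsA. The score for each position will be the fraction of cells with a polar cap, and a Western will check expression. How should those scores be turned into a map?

Begin with what produces a cap. IcsA must be made, cross the outer membrane, be concentrated at the pole, and bind antibody on the fixed cell. Roughly, signal at a location = amount made × fraction on the surface × share at that location × antibody binding per molecule.

The map concerns the third factor. A Western measures the first, using denatured protein, so dark cells with a normal band leave the second and fourth unresolved.

The fourth really can vanish within this scan. C375S and C379S are exported by *S. flexneri*, but at least one polyclonal that detects them normally on blots cannot stain them on fixed cells. Counting caps with such a serum would mark both residues as essential without ever showing where the protein sits. For neighbouring positions, the same behaviour is only a possibility to test.

It follows that each dark mutant needs export measured separately. A protease outside an intact cell does this, because it reaches only exposed protein.

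1. Prepare mutant and matched wild type in PBS at 10^9 cells/mL.
2. Hold portions at 37°C with and without 20 µg/mL proteinase K.
3. Mix with an equal volume of SDS sample buffer and heat immediately to 100°C for 15 minutes.
4. Blot for IcsA and a protease-sensitive periplasmic protein. Adjust digestion until wild-type passenger is lost while that protein survives in both strains. Otherwise, leaky cells could pass for exporters.
5. Confirm by blotting filtered, precipitated supernatant for shed passenger, or by staining a triple FLAG tag inserted after residue 737.

Wild-type-like digestion plus either confirmation establishes export. A resistant passenger indicates failed export only if permeabilization makes it digestible and neither confirmation is positive.

Since this project needs positions, choose the tag. Co-stain fixed, unpermeabilized cells with anti-FLAG and serum, each at 1:100, checking that tagged wild type forms caps. Enter serum-dark, exported mutants on the map according to their FLAG distribution.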